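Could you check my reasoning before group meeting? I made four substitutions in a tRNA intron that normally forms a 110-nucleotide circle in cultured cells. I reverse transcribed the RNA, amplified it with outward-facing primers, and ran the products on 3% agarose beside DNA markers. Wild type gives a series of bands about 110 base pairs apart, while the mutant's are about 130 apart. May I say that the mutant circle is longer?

Yes, you may. I would hesitate if you had run the RNA circles themselves on a urea gel, where a few substitutions can slow a band, possibly through folding or modification, while the junction stays the same. Your lanes contain linear, double-stranded PCR products, which keep neither the RNA's fold nor its modifications.

Go ahead and size them against the DNA markers. Each successive band adds one trip around the template, so subtracting the spacings gives a gain of roughly 20 nucleotides. Report that estimate, then sequence the product to learn which bases were gained.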